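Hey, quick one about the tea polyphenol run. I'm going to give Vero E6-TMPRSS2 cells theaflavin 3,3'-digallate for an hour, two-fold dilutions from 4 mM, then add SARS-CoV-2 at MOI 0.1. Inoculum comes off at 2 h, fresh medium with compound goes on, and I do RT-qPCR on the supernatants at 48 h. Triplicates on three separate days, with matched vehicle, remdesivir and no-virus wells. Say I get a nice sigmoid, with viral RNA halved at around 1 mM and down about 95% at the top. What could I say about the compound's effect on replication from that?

Let's put the dose on the board first. Theaflavin digallate is about 870 g/mol, so our midpoint is nearly 0.9 mg/ml and our top dose about 3.5 mg/ml, left on the cells for two days. This tannin-like molecule binds proteins and membranes, and oxidises in medium to generate peroxide. As a rough expectation, such polyphenols harm cultured cells at tens to hundreds of micromolar, below where our curve falls.

Now we ask what a damaged monolayer would give us. Sick cells make less virus, so we'd get a smooth, reproducible sigmoid. Losing about half the productive capacity would explain our midpoint, and losing most of it would explain the top. Both are very plausible at these doses. Our controls wouldn't tell us, because vehicle tests the solvent, remdesivir shows that the assay detects inhibition, and no-virus wells read by RT-qPCR are negative whether the cells are alive or dead.

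We could also lose signal if polyphenol carries through and inhibits the RT-qPCR. A good extraction should remove most of it, so that is a smaller worry, and spiking control RNA into treated medium at lysis would check it.

So we could say that treatment lowers supernatant viral RNA, with a midpoint near 1 mM, but we couldn't claim specific inhibition of replication. The likeliest reading is toxicity. We should run the same dilutions and schedule on uninfected cells, extending down to low micromolar, and measure viability by nuclear counts with a dead-cell stain, or by ATP after washing. We'd avoid MTT, since polyphenols reduce it directly. An antiviral claim needs yield to fall where cells stay healthy, ideally with a CC50 at least tenfold above the EC50, which here means an implausible 10 mM. Even then, with compound present throughout, we'd need time-of-addition experiments to separate effects on virions or entry from later replication.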